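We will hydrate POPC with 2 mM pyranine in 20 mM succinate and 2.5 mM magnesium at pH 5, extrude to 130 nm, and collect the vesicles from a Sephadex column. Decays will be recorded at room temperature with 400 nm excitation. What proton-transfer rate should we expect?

This protocol shuts a solute in with a great deal of surface, and many slight attractions can keep even soluble molecules at a boundary. Some molecular tweezers, designed to block protein binding, stick to assay beads and so appear inactive.

Your equivalent of the beads is the inner leaflet, whose lipids far outnumber the dye. The analogy cannot supply a rate, but trapped pyranine gives about 5 ns⁻¹, probably because it interacts with the membrane. Expecting the bulk 9 ns⁻¹ would put you nearly twofold high. The evidence is thin, so measure it:

1. Run the column just before recording, since external dye conceals the slowdown.
2. Fit the initial 440–470 nm decay with the instrument response, starting at 5 ns⁻¹ and allowing 2–12.
3. Report an effective rate for trapped dye, and use a lipid-tethered probe for surface transfer.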